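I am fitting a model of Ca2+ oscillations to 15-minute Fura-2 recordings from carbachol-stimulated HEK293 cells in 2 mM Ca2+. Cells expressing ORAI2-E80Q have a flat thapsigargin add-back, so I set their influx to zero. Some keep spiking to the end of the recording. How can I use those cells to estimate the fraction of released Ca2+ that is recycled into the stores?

Do not fix their influx at zero yet. Pore mutants apparently allow entry that Fura-2 cannot resolve but that keeps stores supplied. Your model would credit that supply to recycling and overestimate the recycled fraction.

First, obtain real zero-entry traces. Record control, E80Q and ORAI triple-knockout cells together in 2 mM Ca2+, at a carbachol dose that makes most controls oscillate. Cells in 5 µM Gd3+ can substitute for the knockout.

Next, apply 5 µM Gd3+ to spiking E80Q cells. If they stop, entry was probably contributing. Do not use 1 mM for this purpose, because it also blocks the extrusion you need to estimate.

Then fit the balance of reuptake and extrusion to the rundown of the zero-entry cells, and allow E80Q cells a small, free influx term. Check the fit against spike frequency and the proportions of oscillating, plateau and nonresponding cells.

Label that influx as inferred, since it has not been measured directly. Recalibrate for other lines or mutants: ORAI1-E106Q, for example, can spare HEK293 oscillations while largely stopping those of HSG cells.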